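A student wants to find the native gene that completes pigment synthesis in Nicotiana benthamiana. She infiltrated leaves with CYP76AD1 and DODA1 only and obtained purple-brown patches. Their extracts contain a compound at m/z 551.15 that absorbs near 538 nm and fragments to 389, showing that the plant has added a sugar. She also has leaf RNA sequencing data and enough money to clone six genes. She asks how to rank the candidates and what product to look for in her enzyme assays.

The ranking depends on which reaction the leaf performed, so work forward from the introduced enzymes. Together they produce betanidin, at m/z 389. Glucose adds 162, giving 389 + 162 = 551 wherever it attaches. Attachment at position 5 gives betanin, and attachment at position 6 gives gomphrenin I. Both absorb near 538 nm, so her measurements fit either.

The position is set by a host enzyme that normally handles other substrates. Flavonol and betanidin glucosyltransferases overlap in specificity, and a known betanidin 6-O-glucosyltransferase also acts on quercetin at position 3. An ordinary flavonol 3-O-glucosyltransferase could thus make gomphrenin I, which is the main product to expect here. Assuming betanin could send her after six wrong genes.

Since the isomers differ in retention, the procedure follows.

1. Obtain both references, using Gomphrena globosa flowers for gomphrenin I and beetroot for betanin and isobetanin.

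2. Collect several leaves at different times, since proportions vary. Include uninfiltrated tissue and a control given a 5-O-glucosyltransferase as a third gene, which should make betanin and essentially no gomphrenin I.

3. Extract each milligram of frozen powder on ice with 10 microliters of 50% methanol, 1 mM ascorbic acid and 0.5% formic acid.

4. Begin with a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid, adjusting until the references resolve. Follow m/z 551.1 and 389.1, treating coeluting 389 as a probable fragment.

5. Match retention times, then add each reference to its own aliquot of extract. Only the matching compound should give one taller, unsplit peak.

If gomphrenin I matches, she should prioritize leaf-expressed flavonol 3-O-glucosyltransferase candidates and assay them for conversion of betanidin to gomphrenin I. Support for this product is still slim and the responsible enzyme is unknown, so the chromatography should precede any spending on clones.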